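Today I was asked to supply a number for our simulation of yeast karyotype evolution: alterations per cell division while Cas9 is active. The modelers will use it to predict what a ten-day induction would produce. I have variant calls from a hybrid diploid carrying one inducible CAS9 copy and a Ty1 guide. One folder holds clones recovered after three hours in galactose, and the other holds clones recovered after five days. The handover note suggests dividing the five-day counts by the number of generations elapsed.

That division assumes cutting continued throughout, and I doubt it did. Most long-induction survivors will have lost CAS9, probably because the cutting itself caused chromosome loss or loss of heterozygosity. They would have changed early and then grown quietly. Dividing by all their generations would understate the rate, yet I cannot treat them as unexposed either.

I will therefore use only the three-hour clones and calculate the rate as events divided by clones, assuming one division. I must label this approximate, since Cas9 may linger. Paired terminal deletions and duplications count once, and aneuploidy gets its own column.

For the five-day clones, I will check CAS9 coverage, retain the negatives and tally the selected loss events separately. I expect around three alterations per clone in both folders, aneuploidy aside. The evidence for that is slim and the timing of loss is unknown, so I need to compare the folders myself.

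The simulation needs both death and cutting-driven CAS9 loss. My provisional ten-day forecast is very few survivors, each about as altered as a pulsed clone.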